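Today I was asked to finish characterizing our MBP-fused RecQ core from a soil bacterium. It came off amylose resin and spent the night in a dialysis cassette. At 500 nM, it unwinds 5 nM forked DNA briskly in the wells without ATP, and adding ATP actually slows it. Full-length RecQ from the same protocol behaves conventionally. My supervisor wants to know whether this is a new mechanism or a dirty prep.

Both explanations assume those wells contained no nucleotide, yet all I know is that nobody pipetted any in. The core could have carried it through the cassette even if full-length RecQ let go. One per subunit would be a hundredfold excess over my forks. Neither the speed nor the slowing by ATP rules this out.

My first job is to measure A260/A280 on both stocks, blanked with dialysis buffer. A core near 1 beside a parent near 0.6 would point to nucleotide or nucleic acid.

I will save an aliquot, give the rest fresh buffer changes until its ratio flattens around 0.6, and confirm by SDS-PAGE that it is intact. The deciding experiment compares both portions at 500 nM, each with and without ATP. If the treated portion works only with ATP, I will report dependence consistent with co-purified nucleotide. If it never works, I have probably harmed it. Persistent activity would send me toward nucleases or single-strand binding, using a product gel and a Walker A lysine-to-alanine mutant.

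The precedent is slim, and naming any bound molecule would take chromatography or mass spectrometry.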